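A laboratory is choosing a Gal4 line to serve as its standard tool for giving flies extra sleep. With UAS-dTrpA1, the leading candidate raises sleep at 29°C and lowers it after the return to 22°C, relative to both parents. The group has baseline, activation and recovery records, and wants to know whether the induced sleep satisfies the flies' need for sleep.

Heat activates every labelled neuron, often including ventral nerve cord cells. Each phase therefore reflects brain and cord contributions, and one genotype cannot separate them. Brain-induced sleep followed by cord-dependent waking would mimic satisfied need.

Separating them requires removing one contribution. Add tsh-Gal80 and confirm that cord labelling disappears while brain labelling remains. For each phase, calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline), and test whether Gal80 changes it.

If the extra sleep causes the drop, preserving that sleep should preserve the drop. Losing only the drop therefore argues against homeostasis.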